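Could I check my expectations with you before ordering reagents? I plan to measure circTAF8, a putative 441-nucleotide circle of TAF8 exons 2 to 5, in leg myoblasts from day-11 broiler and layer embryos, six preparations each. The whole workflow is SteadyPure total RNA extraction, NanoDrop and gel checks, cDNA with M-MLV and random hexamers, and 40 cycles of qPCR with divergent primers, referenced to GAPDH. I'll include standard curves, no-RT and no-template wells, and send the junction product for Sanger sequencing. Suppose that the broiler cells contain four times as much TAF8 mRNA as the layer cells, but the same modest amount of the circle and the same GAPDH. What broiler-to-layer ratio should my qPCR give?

You should get a ratio of about 1. Divergent primers point away from each other on linear TAF8 cDNA, so they give a product only where exon 5 runs into exon 2. Equal circle and equal GAPDH therefore mean equal normalised signals.

The thing I'd pause over is whether M-MLV could create that junction by switching templates on the linear message. That signal would follow mRNA abundance, and your no-RT wells wouldn't reveal it. But how much would you need? To push the ratio even to 1.5, false junctions in the layer samples would have to reach a fifth of the real ones. Switching is rare, and it favours short repeated sequences, with no particular preference for exact splice sites. As a rough illustration, if the circle is 1% as abundant as the layer mRNA and one message in ten thousand gives an amplifiable false junction, the ratio becomes 1.04 divided by 1.01, or 1.03. That would vanish in the scatter among six preparations. With a real circle present in modest amounts, I'd expect it to dominate, and your Sanger trace to show a clean join between exons 5 and 2.

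The enzyme might also travel around a 441-nucleotide circle more than once, but it would do so equally in both breeds, so that cancels. Go ahead and order, and expect essentially the same ΔCt in broilers and layers.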